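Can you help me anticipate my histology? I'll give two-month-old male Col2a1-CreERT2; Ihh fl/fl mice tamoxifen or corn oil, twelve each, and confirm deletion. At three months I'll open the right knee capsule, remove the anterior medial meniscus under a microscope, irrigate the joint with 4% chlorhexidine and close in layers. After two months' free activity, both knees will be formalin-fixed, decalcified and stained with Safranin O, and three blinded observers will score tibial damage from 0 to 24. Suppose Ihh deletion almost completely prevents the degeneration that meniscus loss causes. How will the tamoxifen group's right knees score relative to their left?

If meniscus loss were the only injury, your assumption would put the tamoxifen group's right knees close to their unoperated left knees. But the right knees also undergo capsule opening and irrigation, so I'd ask whether either can damage cartilage independently.

A careful arthrotomy with a saline rinse usually causes little lasting damage. Irrigating with 4% chlorhexidine is very different. That is surgical skin-scrub strength, 80 times the 0.05% used for wound irrigation, and chlorhexidine disrupts cell membranes and is toxic to chondrocytes. Mouse tibial cartilage is only roughly a tenth of a millimetre thick, so even brief exposure could kill cells through much of its depth. Chlorhexidine is also cationic and binds to tissue, including negatively charged cartilage matrix, so a subsequent rinse wouldn't reliably rescue it.

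Dead chondrocytes are not effectively replaced. After two months of weight bearing, I'd expect empty lacunae, loss of Safranin O staining, fibrillation and erosion, probably with synovial inflammation or fibrosis. Deleting Ihh may restrain the hypertrophic and catabolic response of living chondrocytes, but there is no reason to expect it to prevent chemical killing. The oil group's right knees will suffer the same injury, so the gap between groups could shrink or vanish, making a protective deletion look ineffective. Blinded scoring can't separate the two causes.

Irrigate with sterile saline, keep chlorhexidine to the intact skin, and include sham-operated knees. With that change, the deleted mice's operated knees should score close to sham and left knees.

With the protocol as written, expect the tamoxifen group's right knees to score substantially worse than their nearly normal left knees, possibly approaching the oil group's right knees, because of the chlorhexidine.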